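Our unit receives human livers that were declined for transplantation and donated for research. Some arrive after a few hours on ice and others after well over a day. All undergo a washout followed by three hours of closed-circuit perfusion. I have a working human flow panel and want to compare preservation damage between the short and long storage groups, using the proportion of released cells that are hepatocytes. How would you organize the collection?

Most people would reach for the washout, expecting it to contain everything storage had loosened. Yet severe injury can delay the appearance of intact hepatocytes, making the worst group seem mildly affected.

Collect mixed circuit fluid after the full three hours, before flushing, and calculate 100 × hepatocytes / whole nucleated cells. The basis for this is limited to rats, so first compare washout, circuit fluid and final flush across minimally, moderately and severely injured human organs. Keep a fraction that orders them properly, and make no transplant decisions from it.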